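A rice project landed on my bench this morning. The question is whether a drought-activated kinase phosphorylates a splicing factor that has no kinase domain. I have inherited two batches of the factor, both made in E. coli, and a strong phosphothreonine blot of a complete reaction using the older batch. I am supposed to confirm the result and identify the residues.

That blot cannot tell me when the phosphate arrived. The bacteria's own kinases may have put it on threonine, and on serine or tyrosine too. I cannot say how likely that is, so I will look.

I will choose one batch and stay with it, since the other cannot serve as its blank. An untreated aliquot gets blotted and mapped first, with all three residues in the search. If it is negative, routine controls suffice. If it is positive, I cannot count on phosphatase to reset it, because some phosphate may survive.

My preferred readout is gamma-labelled radioactive ATP, which reports only what is added in my tube. I will include reactions lacking factor, lacking kinase and containing inactive kinase. For any blots, I need unsaturated signal per amount of factor, minus the same ratio without kinase, and the gain must repeat and require ATP and active enzyme.

For the residues, I will map treated and untreated aliquots side by side, keep those that emerge or rise, and test whether mutating them cuts fresh labelling.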